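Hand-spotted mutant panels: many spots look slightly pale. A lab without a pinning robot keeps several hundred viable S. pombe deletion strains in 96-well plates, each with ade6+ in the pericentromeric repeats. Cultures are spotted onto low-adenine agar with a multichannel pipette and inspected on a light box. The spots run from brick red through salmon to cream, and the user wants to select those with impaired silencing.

Spot colour arises because cells with little Ade6 accumulate a pathway intermediate that forms red pigment. Losing silencing reduces the pigment, but other cellular changes may do so too. Cream spots are good leads, whereas salmon spots are much less dependable than moderate growth without adenine. Spotting by hand does not change that biology.

1. Spot all cultures at similar densities, four times each, on PMG without adenine, supplying their other requirements. Spot a copy with adenine to recognise unhealthy strains.
2. Grow them beside wild type, clr4Δ and sir2Δ for roughly five days at 32°C. Read the plates once sir2Δ has pulled ahead of wild type.
3. Grade growth as strong, intermediate, marginally increased or unchanged.
4. Select all strong and intermediate growers, even red ones, with no allowance for additional salmon spots.

The size of the advantage is not established for hand spotting. Compare the proportion of known silencing genes in each growth grade and colour grade, and make sure your cutoff admits known mild mutants. Confirm selected strains by deletion PCR and RT-qPCR of native repeats.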